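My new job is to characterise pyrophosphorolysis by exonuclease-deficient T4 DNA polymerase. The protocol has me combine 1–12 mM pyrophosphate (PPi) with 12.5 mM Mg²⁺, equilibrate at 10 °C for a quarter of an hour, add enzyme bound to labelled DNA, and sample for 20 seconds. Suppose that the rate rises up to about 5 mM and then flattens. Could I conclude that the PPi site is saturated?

The horizontal axis would show what I added, after a long wait with a partner that can take it out of solution. Whenever the dissolved amount stops increasing, the response can flatten whether or not the binding site is full.

Only about 5 mM PPi stays dissolved with magnesium, so that plateau would be suspiciously placed. I could report too low a maximum and too tight an affinity. I couldn't claim saturation.

With T7 DNA polymerase at 4 °C, the higher range is accessible if PPi and Mg²⁺ meet only at the start, because precipitation takes about 30 seconds. That needs checking for my enzyme and buffer. I'll confirm that PPi doesn't bind without metal, put it with the enzyme–DNA, and start with Mg²⁺ plus 20 µM matching unlabelled dNTP. Several half-lives must fit before a blank turns cloudy, or the method fails. If the plateau came from precipitation, the rates should now climb past it.

I won't automatically scale by metal occupancy, either. T7's rates stay hyperbolic to 12 mM, probably because nucleotide release limits them. Repeating my top point with more Mg²⁺ should show whether depletion matters for T4.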